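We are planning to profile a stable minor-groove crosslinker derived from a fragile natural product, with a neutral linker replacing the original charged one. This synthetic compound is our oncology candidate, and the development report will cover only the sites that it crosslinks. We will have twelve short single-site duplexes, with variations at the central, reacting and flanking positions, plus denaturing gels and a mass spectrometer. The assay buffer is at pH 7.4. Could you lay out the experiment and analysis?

The compound in your tubes is the same compound your report is about, so you can measure it and read the ranking directly.

Stabilized analogs cause trouble when their sites are attributed to the natural product, because an analog can crosslink well at a site its parent rejects. You are making no such attribution. Even a completely reversed preference would simply be a true property of your candidate, and a comparison with the parent would not change your answer.

1. Anneal each duplex and confirm that it is double-stranded in your pH 7.4 buffer. Poor annealing could otherwise look like a poor site.

2. Run a short dose series on a few duplexes. Choose a dose and time that give clear bands while leaving plenty of uncrosslinked DNA, since saturation makes good and moderate sites look alike.

3. Treat all twelve at the same DNA concentration, dose, temperature and time. Include a vehicle control for each, and repeat the reactions independently.

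4. Separate the products on denaturing gels. The vehicle lanes should show that untreated strands come apart completely.

5. Subtract background and calculate percent crosslinking as 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). Rank the duplexes and show the spread among replicates.

6. Map the reacting bases. If the adducts are heat-labile purine adducts, one option is to depurinate at 90 °C for 1 hour, precipitate the DNA, cleave in 1 M piperidine at 90 °C for 30 minutes, and identify the fragments by mass spectrometry.

7. Include duplexes without a crosslink band in that mapping, because they can still carry adducts on a single strand.

Go ahead with the candidate alone, and report the ranking and mapped bases as its specificity on short duplexes at pH 7.4.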